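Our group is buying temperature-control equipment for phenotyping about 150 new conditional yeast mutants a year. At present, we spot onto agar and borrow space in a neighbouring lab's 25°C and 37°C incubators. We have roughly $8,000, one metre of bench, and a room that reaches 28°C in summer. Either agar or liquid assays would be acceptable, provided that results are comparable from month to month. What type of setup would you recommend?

Buy two small, stackable incubators that both heat and cool, and stay with agar. A heat-only unit cannot hold 25°C in a 28°C room, and about three new mutants a week hardly justifies automation. These are rough allowances, so get quotes.

1. Spend about $6,000 on two fan-circulated Peltier incubators of 30 to 60 litres. Keep one at 25°C and use the other at 37°C and intermediate temperatures in turn. Ask for stability of ±0.2°C and uniformity of ±0.5°C or better, since one degree can change a conditional phenotype. Check that the stack fits with ventilation clearance.
2. Allow $600 for two loggers and a calibrated reference thermometer. Keep the probes beside the plates and save the trace from each run.
3. Put $300 towards a flatbed scanner, which should fit beside the stack, and keep the remainder for a stacking kit, delivery and a pin tool.

Plan runs at 30 and 35°C for every new mutant, including those that grow at 37°C. An allele can fail at 35°C yet grow at 37°C, possibly because heat raises the level of a lipid that the mutant protein binds poorly. It's unclear how common that is, but your current two temperatures would miss it. Repeat any such reversal to confirm it.

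If the quotes run high, buy one cooled unit and one heat-only unit. The latter is fine at 35 to 37°C, but many need to run at least 5°C above ambient, making 30 to 33°C unreliable in summer. If successive runs are too slow, consider adding a small third incubator to run 35°C in parallel. Liquid assays are better for small differences in growth rate, but I'd borrow a reader for those, as buying one could consume the budget and most cannot cool.

Comparability will depend as much on routine as on equipment. Use a fixed agar volume, log-phase cultures at matched density, and scans at 48 and 72 hours. Bag plates loosely, because fans dry agar, and map the shelves for warm spots on arrival. Put wild type and a mutant with a borderline phenotype on every plate, since that mutant will reveal drift long before wild type does. Before giving up the borrowed space, run a dozen known strains in both setups to connect your old and new scores.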